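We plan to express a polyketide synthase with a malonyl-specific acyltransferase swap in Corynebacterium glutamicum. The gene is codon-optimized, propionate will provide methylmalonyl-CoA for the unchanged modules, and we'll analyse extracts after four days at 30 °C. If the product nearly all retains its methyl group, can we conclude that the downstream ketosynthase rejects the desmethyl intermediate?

You would be inferring refusal without knowing that the raw material was available, and undersupplied cells can conceal a perfectly good response. Fly larvae seem indifferent to Erwinia bacteria on plain agar but flee them on nutrient agar, probably because the bacteria need feeding to make their repellent.

Your ketosynthase might similarly seldom meet the intermediate, for want of malonyl-CoA, and you could end up redesigning a blameless enzyme.

In propionate-fed E. coli, that scarcity can make malonyl swaps yield mainly methyl product, and supplying malonate with its importer MatC and ligase MatB can move the ratio over a hundredfold. Your host may differ, so test it. Compare strains with and without matBC, with and without 20 mM neutralized malonate, at fixed propionate. Pursue gatekeeping only if malonyl-CoA measurably rises while desmethyl titre stays low.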